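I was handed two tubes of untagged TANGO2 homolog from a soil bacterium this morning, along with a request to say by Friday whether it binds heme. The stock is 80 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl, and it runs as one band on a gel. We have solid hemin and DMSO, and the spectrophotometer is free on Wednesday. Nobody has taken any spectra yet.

Ordinarily I would add hemin and scan within the hour, but that could make a real binder look inactive. With ferric hemin, the Soret peak in this family may stay hidden for more than four hours. Dithiothreitol (DTT) can shorten the wait and raise the peak. That expectation rests largely on one bacterial protein, so I need to measure the timing for mine.

I'll book all of Wednesday. Two reactions will get 10 µM protein and 10 µM freshly dissolved hemin, and one will also get 5 mM fresh DTT. Both will sit in darkness at 20 °C, with scans from 300 to 600 nm at zero, thirty minutes and each hour up to six. Since DTT can degrade heme in air, I need hemin-only and protein-only controls aging in both buffers. I'll buffer-correct those, subtract them and plot the signal near 412 nm.

Any plateau will set the incubation for Thursday's titration, which will include a nonbinding protein. If I only manage a short run without reductant, Friday's report must say that slow or reductant-dependent binding is untested.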